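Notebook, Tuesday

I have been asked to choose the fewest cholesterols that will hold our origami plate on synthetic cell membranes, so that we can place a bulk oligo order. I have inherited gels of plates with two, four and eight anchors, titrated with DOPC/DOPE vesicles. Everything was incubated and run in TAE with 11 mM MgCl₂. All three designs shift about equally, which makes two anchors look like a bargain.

I can't order yet, because magnesium could be holding all three designs on the lipid. Extra NaCl would disperse in the wells, so I need magnesium out of the plates, vesicles, gel and tank.

I'll filter-exchange into 50 mM HEPES, 500 mM NaCl, pH 7.6, match the vesicle buffer, and use ice-cold, magnesium-free 0.5× TAE gels. Then I'll rank designs by fractional loss of the free band. This hasn't worked uniformly across labs, so I must first image the exchanged plates and confirm that an anchor-free version stays unshifted at maximum lipid.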